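Can preparing a cell change the property you want to measure? Primary blood vessel cells often express introduced plasmids poorly. They probably recognise the DNA as foreign and mount a defence that suppresses the gene being delivered.

Likewise, a fluorescent sensor for the signalling protein TC10 reads nearly fully active in attached cells, but falls to baseline when they are detached with trypsin for measurement. Proteins that switch it off would then seem ineffective. Here, and probably with the plasmids too, a reaction to the method looks like a fact about the biology.

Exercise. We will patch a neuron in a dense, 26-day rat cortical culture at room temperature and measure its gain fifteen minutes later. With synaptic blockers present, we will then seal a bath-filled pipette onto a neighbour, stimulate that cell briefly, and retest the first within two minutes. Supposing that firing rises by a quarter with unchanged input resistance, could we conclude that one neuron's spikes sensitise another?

Solution. Delivering the stimulus involves physical contact, and cells can react to delivery as well as to what is delivered. The second seal corresponds to introducing DNA or detaching cells, and evoked firing to expression or sensor signal. Those readouts fall, whereas this one is known to rise, so we could credit spikes with the pipette's effect.

The conclusion would not follow. Approach and sealing mechanically generate a calcium wave that raises responding neighbours' excitability for minutes. Neither bath solution nor synaptic blockers prevent it, and input resistance doesn't reveal it.

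No inhibitor or change of preparation is needed, because the effect passes. Seal the neighbour, wait ten minutes (five at minimum) from the latest approach, and confirm that the first cell's gain has returned to its earlier value. Only then stimulate and retest, alongside equally timed, unstimulated pairs.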